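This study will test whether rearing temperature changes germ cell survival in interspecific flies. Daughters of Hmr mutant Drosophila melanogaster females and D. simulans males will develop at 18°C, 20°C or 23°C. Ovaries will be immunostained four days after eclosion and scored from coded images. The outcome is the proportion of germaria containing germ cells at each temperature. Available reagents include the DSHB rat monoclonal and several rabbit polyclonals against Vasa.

Occupancy will be scored with a polyclonal first confirmed to label germaria of both parental species. The monoclonal is unsuitable for this outcome because it reacts with melanogaster Vasa only. Early hybrid germ cells, through stage 3, can display just the simulans protein and would be recorded as absent. As this expression pattern is not established across temperatures, each group will also receive the monoclonal as a second label, and we will report the fraction of polyclonal-positive germaria that it fails to mark. Temperature effects will be estimated from the polyclonal counts.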